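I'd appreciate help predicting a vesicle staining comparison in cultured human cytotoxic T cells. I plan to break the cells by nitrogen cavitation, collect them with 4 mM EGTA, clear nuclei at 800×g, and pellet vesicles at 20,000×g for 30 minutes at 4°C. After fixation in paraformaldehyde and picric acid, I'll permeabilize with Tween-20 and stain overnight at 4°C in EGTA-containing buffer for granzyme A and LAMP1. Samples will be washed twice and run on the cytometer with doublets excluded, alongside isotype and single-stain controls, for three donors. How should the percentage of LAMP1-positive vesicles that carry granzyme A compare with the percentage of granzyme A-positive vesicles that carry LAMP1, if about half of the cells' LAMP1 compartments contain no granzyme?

I'll start with 100 LAMP1 compartments, of which about 50 contain granzyme. Since granzyme A is stored mainly in LAMP1-bearing granules, those same 50 make up most of the granzyme-positive population.

Could fusion during handling erase the empty half? It would have to involve a large share of the vesicles. Yet 4 mM EGTA far exceeds the tens of micromolar calcium I'd roughly expect from washed, broken cells, while cytosol and ATP are diluted and the pelleting is cold. Fusion should be negligible, and fixation rules it out during the overnight stain.

I also consider vesicles sticking together or crossing the laser simultaneously, since doublet gating is imperfect at this size. Even if one in ten granzyme-free vesicles paired with a granule, though, 50% would rise only to about 53%. Resuspending well before fixation and running dilute should keep this small.

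I therefore expect roughly half of LAMP1-positive vesicles to carry granzyme A, while a clearly higher proportion of granzyme A-positive vesicles, probably the large majority, carry LAMP1. Dim staining and unequal recovery may shift the exact percentages, but the asymmetry should remain.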